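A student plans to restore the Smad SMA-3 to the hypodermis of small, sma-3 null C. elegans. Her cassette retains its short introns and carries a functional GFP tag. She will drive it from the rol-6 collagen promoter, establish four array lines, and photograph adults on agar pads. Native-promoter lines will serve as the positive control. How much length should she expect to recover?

The design places a signaling protein under controls that evolved for a structural one. A borrowed promoter brings its timetable along with its tissue specificity, and the new product may be needed when little is being made. Here transcription follows the molting cycle, so SMA-3 may run low during periods of growth. This mechanism remains a conjecture, and it cannot predict the size of the shortfall.

What is known is that rol-6 can give no detectable rescue of sma-3, although it drives enough hypodermal expression to rescue a collagen mutant. She should therefore be prepared for her controls to grow about half again as long as their siblings while her test lines gain nothing. The tempting conclusion, that hypodermal SMA-3 has no effect on length, would be a false negative.

A better first driver is elt-3, from which she might expect a gain of roughly 20%. Results differ among laboratories, so she should verify the preference using one cassette and one allele. For each line, she should calculate 100 × (transgenic mean / sibling mean − 1), using synchronized animals at 96 and about 120 hours at 20°C. If either construct fails alone, she should co-inject it with the pharyngeal myo-2 and marg-1 constructs and compare the gain with that from the pharyngeal pair. Extra length would suggest a hypodermal contribution.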